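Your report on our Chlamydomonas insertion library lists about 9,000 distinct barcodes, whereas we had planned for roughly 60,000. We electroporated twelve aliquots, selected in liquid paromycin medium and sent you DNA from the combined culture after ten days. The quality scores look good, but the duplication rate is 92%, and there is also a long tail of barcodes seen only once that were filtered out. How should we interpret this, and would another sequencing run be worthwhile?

Another run is unlikely to help. High duplication is expected for barcode amplicons, and the singletons are probably mostly PCR or sequencing errors. To confirm, check whether they lie within one or two bases of abundant barcodes, and whether the filtered barcode count plateaus when reads are subsampled. More sequencing is worthwhile only if that count is still climbing.

Most likely, you had fewer independent transformants than planned. Liquid selection hides that number, and 9,000 would be about 750 per aliquot. Ten days of competition could also have let early, fast growers take over, which would show as a few barcodes holding most reads.

The other possibility is a bottleneck in the PCR template or the barcoded cassette. Amplify two independent samples of the genomic DNA, using a few hundred nanograms each, and sequence them shallowly alongside the cassette stock. Largely the same barcodes in both means the culture really is limited, whereas different sets mean the PCR undersampled it. The cassette should contain far more than 60,000 barcodes.

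If you rebuild, first plate one electroporation on paromomycin agar after overnight recovery, and use the colony count to decide how many you need. At the present yield, that would be about eighty, so optimising first is sensible. Select on plates, pool the colonies, and take DNA with minimal further growth.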